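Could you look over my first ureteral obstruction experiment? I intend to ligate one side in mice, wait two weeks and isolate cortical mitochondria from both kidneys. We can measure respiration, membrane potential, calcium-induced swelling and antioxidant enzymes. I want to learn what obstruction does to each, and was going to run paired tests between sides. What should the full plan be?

The most important change is to add sham-operated mice. The contralateral kidney takes over filtration and is exposed to circulating signals from the injury, and by two weeks its mitochondria can be substantially impaired. Your paired test estimates:

Obstructed − contralateral = (obstructed − sham) − (contralateral − sham).

A shared defect disappears from that difference however many mice you use. Compensation on the open side, such as increased antioxidant enzyme activity, can also make an unchanged obstructed kidney look depleted.

1. Give shams the same surgery without ligation and harvest them on the same schedule. Process all three kidney groups together at equal protein concentration.
2. Calculate all three contrasts with confidence intervals, pairing kidneys from one mouse. Obstructed minus sham answers your question. Call the contralateral kidney normal only if its interval against sham excludes a difference that would matter.
3. Make that decision separately for each endpoint. Use both pyruvate plus malate and succinate plus rotenone, since pyruvate respiration and steady membrane potential can look normal while succinate respiration is impaired.
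4. For swelling, give absolute absorbance at 520 nm as well as the calcium response, (initial − final)/initial. The fraction conceals starting differences, and mitochondria that are already swollen may barely respond.
5. Use EGTA and cyclosporin A controls to test whether low absorbance reflects permeability transition. Buffers can contain stray calcium, and purity also affects scattering. Compare mitochondrial recovery, although equal recovery does not prove health.

If you proceed without shams and the sides match, write that no difference was detected and that the design cannot separate no effect from a bilateral one. Settling it would take another cohort with concurrent shams.

The evidence for contralateral impairment is narrow and concerns isolated mitochondria. It does not establish equal damage, swelling in living animals or a mechanism, so let your own sham comparison guide you.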